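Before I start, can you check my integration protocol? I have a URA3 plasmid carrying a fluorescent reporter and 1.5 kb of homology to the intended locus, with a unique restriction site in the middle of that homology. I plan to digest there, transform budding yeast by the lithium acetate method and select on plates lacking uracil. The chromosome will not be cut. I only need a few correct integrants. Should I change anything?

Go ahead with the digest. Cutting a donor beforehand can lower integration and targeting in electroporated human fibrosarcoma cells, where cleavage after delivery is worth arranging. You are transforming budding yeast, in which ends within the homology strongly stimulate integration at the matching locus. Confirm complete digestion on a gel, transform about a microgram, and include a control without DNA. Restreak several colonies and check both junctions by PCR. If reporter brightness matters, check for tandem copies as well.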